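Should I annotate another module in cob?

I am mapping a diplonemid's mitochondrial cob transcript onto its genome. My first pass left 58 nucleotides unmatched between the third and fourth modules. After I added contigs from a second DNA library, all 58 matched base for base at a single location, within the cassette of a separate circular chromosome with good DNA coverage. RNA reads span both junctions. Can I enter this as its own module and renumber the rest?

Yes, annotate it as a separate module and renumber. An apparent extra module is suspect when it has no genomic match, since clustered A-to-I and C-to-U editing can disguise the end of a neighbouring module. That situation calls for extending both neighbours into their flanks while allowing those substitutions. Your stretch, however, matches its own cassette exactly over all 58 bases, so it has a known source and no differences for editing to explain. The first assembly simply lacked that sequence. Record the coordinates and cite the junction reads as support.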